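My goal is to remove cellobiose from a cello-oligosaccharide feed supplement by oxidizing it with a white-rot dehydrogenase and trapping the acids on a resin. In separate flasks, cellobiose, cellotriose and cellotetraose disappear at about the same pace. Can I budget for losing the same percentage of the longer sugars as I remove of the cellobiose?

That budget could seriously understate your losses. Sugars that react alike in separate flasks need not react alike together, and the longest may go first. This is poorly established across enzymes, so treat a small portion of the real supplement, in triplicate, with your intended acceptor system. Follow each sugar and its acid by calibrated chromatography at several points before completion. Calculate S = ln(1 − fL)/ln(1 − fC), using the converted fractions of a longer sugar and cellobiose. If S exceeds one, treatment depletes the sugar you want faster than the one you don't.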